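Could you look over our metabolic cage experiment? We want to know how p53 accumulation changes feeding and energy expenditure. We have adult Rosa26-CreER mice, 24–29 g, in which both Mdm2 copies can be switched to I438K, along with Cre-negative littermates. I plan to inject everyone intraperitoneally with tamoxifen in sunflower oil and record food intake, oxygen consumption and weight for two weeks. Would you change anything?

Yes, give the tamoxifen subcutaneously. In these mice, intraperitoneal tamoxifen in sunflower oil causes diarrhea, gut damage and weight loss to humane endpoints. Your cages would record that illness, and you would take it for the metabolic effect of p53 accumulation alone. The Cre-negative littermates would give no warning, because the injury takes both the induced mutation and the procedure.

Your mice are over 20 g, so inject 3 mg under the skin on day 1 and 2 mg on each of days 2–4. The allele recombines efficiently this way and p53 accumulates, while weight and gut histology stay essentially normal. Dose the controls identically, weigh everyone daily, and confirm Mdm2 recombination in tissues when recording ends.

Collect plasma as well. Subcutaneously induced mutants have persistently raised lipase, a sign of pancreatic damage, and a mild, passing rise in liver enzymes. Both matter when you interpret metabolism in an animal that looks well.

Keep your cage booking, and change the route on the dosing sheet for both groups.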